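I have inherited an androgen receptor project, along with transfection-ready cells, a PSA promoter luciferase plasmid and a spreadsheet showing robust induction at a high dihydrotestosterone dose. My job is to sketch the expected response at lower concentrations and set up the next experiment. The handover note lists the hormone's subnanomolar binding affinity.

My instinct is to scale the signal by receptor occupancy, but that ignores the promoter, which can make transcription rise much later and more sharply than binding. In COS-7 cells, strong PSA induction at 10 nM can dwindle to almost nothing at 1 nM. Scaling could put me tenfold too high.

I will provisionally draw PSA near baseline through 1 nM. Because laboratories disagree, I will verify that with vehicle and half-log steps from 0.1 to 100 nM, alongside a tandem-element reporter. If only that reporter responds at 1 nM, it gets the low-dose work.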